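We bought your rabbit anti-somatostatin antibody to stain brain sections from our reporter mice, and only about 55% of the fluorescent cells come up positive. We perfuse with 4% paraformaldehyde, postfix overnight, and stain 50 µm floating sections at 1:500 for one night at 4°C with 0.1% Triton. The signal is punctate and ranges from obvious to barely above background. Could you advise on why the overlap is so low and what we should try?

The likeliest cause is that the stain is missing cells with little somatostatin in the soma. Punctate, variable signal is normal because the peptide is packaged in vesicles and exported to axons, and your incubation is fairly light for 50 µm sections. Some reporter cells may also be true negatives.

Start with a confocal stack from an existing section and score overlap by depth, then consider these causes:

1. If overlap falls toward the middle, penetration is limiting. Use 0.3% Triton with 5% normal serum and incubate in primary for 48 to 72 hours at 4°C with agitation. Cutting at 30 µm also helps.

2. If staining is weak throughout, improve sensitivity. Compare 1:250, 1:500 and 1:1000, and shorten the postfix to 2 to 4 hours. For existing tissue, try citrate retrieval at pH 6 and 80°C for 20 to 30 minutes. Heat can quench the reporter, so you may need to immunostain it too.

3. If negatives persist beside well-stained cells, consider the mouse line. Assuming yours is Sst-Cre crossed to a reporter, even transient developmental expression labels cells permanently. In cortex, roughly 5 to 10% can be parvalbumin cells, which a co-stain will reveal, but that alone would not explain your gap. Widespread labeling of pyramidal cells or glia would suggest unintended recombination.

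For the next run, I would combine the higher Triton and longer incubation with the dilution series, including a no-primary control. Use the hypothalamic periventricular nucleus or dentate hilus as a positive control. Count in both directions, too: if nearly all antibody-positive cells carry the reporter, that supports the antibody's specificity.

Expect improvement, though probably not complete overlap. If it stays near 55%, try tyramide amplification or in situ hybridization for Sst mRNA. Reporter cells with mRNA but no staining indicate a detection limit, whereas cells lacking both point to the line.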